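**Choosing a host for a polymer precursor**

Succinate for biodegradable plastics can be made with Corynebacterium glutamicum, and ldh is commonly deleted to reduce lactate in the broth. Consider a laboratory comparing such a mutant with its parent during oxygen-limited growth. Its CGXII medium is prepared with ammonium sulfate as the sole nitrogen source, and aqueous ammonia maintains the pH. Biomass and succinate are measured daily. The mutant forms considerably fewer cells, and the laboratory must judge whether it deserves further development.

Such growth data reflect both genotype and medium, because cultures making less acid receive less ammonia. Without urea, Δldh growth can be roughly halved, a loss easily blamed on redox balance even though urea may reverse it. The mechanism is uncertain, and the benefit needs confirming for succinate producers.

Grow both strains in replicate with and without 5 g/L urea at equal oxygen supply. Shortlist by titre per dry biomass, checking titre itself as well. Then compare fed-batch titre, yield and productivity in the medium that restores growth, where the initially weaker grower may prove superior.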